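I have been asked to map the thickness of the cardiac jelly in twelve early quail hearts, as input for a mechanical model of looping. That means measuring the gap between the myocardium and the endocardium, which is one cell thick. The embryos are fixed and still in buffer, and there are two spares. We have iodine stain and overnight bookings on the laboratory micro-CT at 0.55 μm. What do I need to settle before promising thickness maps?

My default would be to mount rigidly, let the temperature settle and correct drift afterwards, but that leaves moist tissue warming beside the source all night. Radiant heat can blur or collapse the endocardium, and realignment cannot undo deformation. I would be recording that damage as jelly thickness.

So I need shielding. I will embed each stained embryo in just-melted cocoa butter in a 4 mm plastic straw, let it set, and wrap a few snug layers of reflective Mylar over its position. The film reflects heat and absorbs few X-rays. I will secure it outside the field, check a full rotation, equilibrate, and compare same-angle projections several minutes apart. Continued movement calls for more layers or distance.

The butter is crystalline but looks uniform at this resolution, so I will try thresholding first.

Evidence for Mylar is only qualitative, so I will scan a spare wrapped, then unwrapped. I also need confocal images before contrast staining, since shrinkage could alter the gap, and histology to confirm the layer I trace.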